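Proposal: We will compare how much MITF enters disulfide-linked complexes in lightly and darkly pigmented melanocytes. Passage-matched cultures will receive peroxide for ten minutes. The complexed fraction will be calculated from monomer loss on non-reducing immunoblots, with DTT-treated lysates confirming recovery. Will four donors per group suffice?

Review: Your endpoint treats lost antibody binding as departed protein. Yet chemical treatment can cover a binding site and leave its owner in place. Routine fixation makes hippocampal neurons seem to lack nitric oxide synthase, probably in this way. Oxidation probably conceals MITF too, so you could overestimate complexes and mistake a difference in detection for a pigmentation effect, however many donors you recruit.

MITF whose band vanishes and returns with DTT can remain mostly at monomer size, unseen until reduced. Please pilot a diagonal gel. Block thiols before lysis, separate without reductant, incubate the excised lane in 500 mM DTT at 65 °C for 15 minutes, then run it into a second gel and blot. Divide the signal released from larger species by that signal plus the diagonal monomer spot. Choose donor numbers from the variation in this approximate fraction.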